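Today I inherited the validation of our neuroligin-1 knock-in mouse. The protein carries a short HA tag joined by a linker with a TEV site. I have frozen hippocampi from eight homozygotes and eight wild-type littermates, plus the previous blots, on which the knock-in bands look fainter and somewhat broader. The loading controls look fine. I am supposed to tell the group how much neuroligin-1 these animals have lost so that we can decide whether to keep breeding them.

Do I know that they have lost any? Reading those blots as abundance assumes that tagged and untagged protein are detected equally. Even a small tag can smear a band and produce a significant deficit when the amount is normal. More mice would only measure that bias more precisely, and neither a distant epitope nor a bigger densitometry box would rule it out. I need to cut the tag off before I compare.

First I need an antibody against the part of neuroligin-1 that remains after cutting. I also need fresh lysates made without SDS, heat or cysteine-alkylating inhibitors, or the TEV protease will be inactive.

I'll split each lysate, wild types included, and incubate the halves side by side, one with enzyme and one without. The wild-type pair will show whether the protease itself alters the signal, which it should not.

Incomplete digestion could leave me with the same misleading answer, so I'll pilot it. I'll begin with TEV and protein at 1:50 by mass, pH 8, 1 mM DTT and an hour at 30°C. I'll add enzyme or time until HA is undetectable on the protein and I see a single band near the wild-type position.

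Only then will I denature the samples and run the four conditions together. I'll measure each whole band region, smear and all, and correct for loading. For mock and digested samples separately, I'll compute R = mean knock-in signal / mean wild-type signal, with a confidence interval across mice.

The digested R is the number the group needs. If it climbs to about one, the loss was an artifact. If it stays low despite full cleavage, the loss is probably real, as it is with some tags.

The precedent is just one protein, so I'll also stain sections with an antibody against native neuroligin-1. For now, I can only say that blot signal is lower and abundance is unresolved.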